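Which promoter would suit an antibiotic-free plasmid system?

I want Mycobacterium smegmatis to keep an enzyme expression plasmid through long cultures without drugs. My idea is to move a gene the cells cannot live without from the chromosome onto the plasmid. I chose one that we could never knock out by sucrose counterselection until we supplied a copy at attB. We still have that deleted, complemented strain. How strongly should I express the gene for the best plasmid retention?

Before choosing a promoter, find out whether cells lacking this gene stop growing. If they grow, plasmid-free cells can take over whichever promoter you use. So far you know that the mutant is hard to isolate, which could also reflect trouble with recombination, competition or survival on sucrose.

Check that the attB copy is your stored strain's sole intact one. Then electroporate equal amounts of two attB vectors into separate aliquots, one empty and one bearing the gene, both with a marker the strain lacks. Select only that marker, using your production medium and temperature, and incubate generously. Count replacements per microgram, accepting only colonies that have shed the original marker and have the expected genotype by PCR and Southern blot.

If the empty vector replaces the resident about as well as the control does, you have made a viable null and should pick another gene. If only the control works, go on to promoters. Very rare nulls need sequencing, because suppressors could undermine retention too. If both vectors fail, test the requirement by depletion.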